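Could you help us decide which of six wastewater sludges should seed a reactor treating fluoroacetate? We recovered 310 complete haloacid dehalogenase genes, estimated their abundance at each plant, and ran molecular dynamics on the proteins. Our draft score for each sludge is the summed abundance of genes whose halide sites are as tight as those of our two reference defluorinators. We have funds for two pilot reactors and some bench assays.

Your sludge ranking depends on which genes you count, so fix that first. Enzymes that only dechlorinate can have equally tight sites, and your cutoff may omit real defluorinators. Counting a clade will not repair this, since the two activities are interspersed on the tree. Distant residues, including the C-terminal tail, help determine specificity.

1. Gather homologs with measured positive or negative defluorination results. If there are few, assay representatives of your sequence clusters.
2. Build a structure-aware alignment with your 310 proteins, retain the termini, and one-hot encode the variable positions.
3. Fit a 1,000-tree random forest to the labeled sequences. Evaluate it on entire withheld clusters alongside a nearest-homolog predictor.
4. If it performs well, sum the abundance of genes scoring above roughly 0.8 in each sludge. If neither predictor works, sample diverse genes for assay.
5. Test the main contributors and a few low scorers for fluoride release.

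This classifier has had little prospective testing, and gene abundance does not guarantee expression. Confirm fluoroacetate defluorination in bottles of the leading sludges before committing either reactor.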